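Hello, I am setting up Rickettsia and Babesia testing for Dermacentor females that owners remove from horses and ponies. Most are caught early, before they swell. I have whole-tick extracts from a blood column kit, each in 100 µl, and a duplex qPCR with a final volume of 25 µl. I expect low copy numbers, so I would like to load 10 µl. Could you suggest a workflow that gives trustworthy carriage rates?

You can screen at 10 µl, provided you repeat every negative for either target at a validated smaller volume, probably 2 µl in duplicate. Attachment alone seems enough to make some tick extracts inhibitory, despite column purification. Typically a target vanishes altogether, sometimes while its partner amplifies, and other extracts give ordinary Cq values.

1. Set aside 40–50 negative extracts representing all your hosts and feeding stages. Do not substitute unfed ticks.
2. Prepare master mix supplying 10,000 copies of each target per well.
3. Run each extract at 2, 5 and 10 µl, with a spike-only control.
4. Review Cq values and, most importantly, count absent curves for each target. Require zero, dropping below 2 µl if you must. Zero among n puts the upper 95% limit near 3/n.
5. Retest your negatives at that volume before calculating carriage, adding replicates for very light infections.

This advice comes from limited Ixodes evidence, and other groups' findings are inconsistent, so let your spike results decide for Dermacentor.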